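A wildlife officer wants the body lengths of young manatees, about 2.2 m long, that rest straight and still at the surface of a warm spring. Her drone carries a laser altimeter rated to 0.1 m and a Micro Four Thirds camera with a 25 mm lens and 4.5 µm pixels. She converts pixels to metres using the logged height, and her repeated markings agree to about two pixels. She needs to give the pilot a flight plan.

**1. Most people would first fly at about 15 m for sharp pictures. Why does that fall short?**

Length equals pixel count × pixel pitch × height / focal length, so it inherits any percentage error in height. Tilt and faulty readings over water can make the effective height error 0.3–0.4 m despite the rating. At 15 m that exceeds 2%, while marking contributes only about 0.25%.

**2. What height should she request?**

The two errors balance at H = √(Lfs/(kp)), where L is body length, f focal length, s effective height error, k marking error in pixels and p pixel pitch, with lengths in metres. Provisionally taking s = 0.35 gives 46 m. She can expect two to three times better precision there, with similar mean accuracy.

**3. How should she check that choice?**

The guidance rests on limited dolphin evidence, with height error inferred from scatter. She should photograph a float of known length on separate hovers at several permitted heights, compare bias and spread, and confirm that snouts and tails remain visible.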